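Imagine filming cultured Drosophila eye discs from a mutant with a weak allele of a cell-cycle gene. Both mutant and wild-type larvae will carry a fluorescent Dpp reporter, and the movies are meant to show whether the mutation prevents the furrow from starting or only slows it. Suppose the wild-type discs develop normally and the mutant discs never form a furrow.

1. Does the allele alone block initiation?

That does not follow. In eye discs, dpp-lacZ allows control furrows yet worsens partial Cdc16 knockdown from poor progression to no furrow. Sharing a reporter between groups conceals such interactions.

2. Could this reporter do likewise?

That result does not establish it for other reporters or alleles. Compare mutant siblings with and without it, reared together where the defect can still worsen, scoring furrow presence and the Elav-positive fraction.

3. Which animals define the phenotype meanwhile?

Use the mutants lacking the reporter.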